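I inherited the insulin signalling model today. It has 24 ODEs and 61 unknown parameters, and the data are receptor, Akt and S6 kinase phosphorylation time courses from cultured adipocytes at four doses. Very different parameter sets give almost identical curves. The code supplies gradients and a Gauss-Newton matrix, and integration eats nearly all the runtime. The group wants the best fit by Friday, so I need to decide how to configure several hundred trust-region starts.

Solving each subproblem exactly is tempting, since the algebra costs almost nothing. But my Hessian is approximate, and exact steps probably follow its errors more faithfully. I should expect more successful starts per gradient evaluation from the gradient–Newton plane, so that is my default.

Given gradient g, approximation B and radius Δ, I will do the following.

1. I collect in v each parameter's distance to the bound that −g points toward, then form D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. I compute −H⁺ĝ by SVD least squares, which survives singularity. If H is indefinite beyond roundoff, I take the eigenvector of its most negative eigenvalue instead.
3. I orthonormalize that direction and ĝ into Q, keeping one column if they are parallel.
4. I minimize ĝᵀQq + ½qᵀQᵀHQq exactly for ‖q‖ ≤ Δ, giving the step DQq.
5. If it crosses a bound, I take whichever predicts the largest decrease among the truncated, constrained gradient and reflected steps, allowing repeated reflections. I reject any predicted increase.

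My bounds must stay finite and plausible, because loosening them usually hurts.

I will also build BFGS alongside Gauss-Newton and switch for good after 50 consecutive iterations with an unchanged radius. That often helps modestly, but can backfire, and the threshold may not transfer. BFGS or SR1 alone may finish sooner yet miss the best fit more often.

Findings differ between labs and the explanation is unproven, so I will pilot both solvers on shared starts. I will count runs within two negative log-likelihood units of the pooled best and divide by total gradient evaluations. I need both numbers, since early stopping can disguise lost successes. I will also log how often H is indefinite and how often the radius stays put (actual-to-predicted decrease between 0.25 and 0.75). If the exact solver clearly wins, I will use it.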